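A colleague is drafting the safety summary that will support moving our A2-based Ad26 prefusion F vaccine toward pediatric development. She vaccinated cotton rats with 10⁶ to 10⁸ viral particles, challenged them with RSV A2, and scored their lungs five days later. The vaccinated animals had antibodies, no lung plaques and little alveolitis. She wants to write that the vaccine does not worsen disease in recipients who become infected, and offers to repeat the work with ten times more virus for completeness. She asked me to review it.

That sentence would claim safety in infected vaccinees when none had demonstrable lung infection. Tenfold more A2 would leave almost every seropositive rat protected and would tend to raise alveolitis, even in controls. The repeat needs two changes together. Challenge with RSV B Wash 18537 at the standard 10⁵ pfu, and vaccinate at the edge of seroconversion, 2×10⁵ to 6×10⁵ particles, confirming that window with our lot. Higher doses cross-protect. Then base the summary on seropositive rats with culturable lung virus, compared separately with mock, prior-infection and formalin-inactivated vaccine controls.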